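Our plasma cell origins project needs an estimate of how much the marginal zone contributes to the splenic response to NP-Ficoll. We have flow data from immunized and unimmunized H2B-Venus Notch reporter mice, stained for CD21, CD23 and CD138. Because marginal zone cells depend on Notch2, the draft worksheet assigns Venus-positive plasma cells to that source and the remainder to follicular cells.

1. Remove the assignment by Venus. Most plasma cells are dim, and dimness becomes more common with differentiation even at equal division number. The worksheet would probably undercount marginal zone descendants.
2. Plot marginal zone cells from unimmunized mice. If there are two peaks, gate at the valley and record the dim percentage and bright median. Expect about half to be dim before any response begins.
3. Sort both fractions and assay Hes1, Irf4 and Blimp1. Dim cells tend to keep high Hes1 and look more primed to differentiate, so the missed founders may matter most. Hes1 alone does not prove ongoing Notch activity.
4. Estimate origin independently, for example by transferring congenically marked marginal zone and follicular cells before immunization. These markers identify descendants regardless of Venus level. Account for input numbers and engraftment.
5. Check Venus in plasma cells of known marginal zone origin. The reporter's behavior rests on correlative evidence from one line, and this shows how often our worksheet would have misassigned them.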